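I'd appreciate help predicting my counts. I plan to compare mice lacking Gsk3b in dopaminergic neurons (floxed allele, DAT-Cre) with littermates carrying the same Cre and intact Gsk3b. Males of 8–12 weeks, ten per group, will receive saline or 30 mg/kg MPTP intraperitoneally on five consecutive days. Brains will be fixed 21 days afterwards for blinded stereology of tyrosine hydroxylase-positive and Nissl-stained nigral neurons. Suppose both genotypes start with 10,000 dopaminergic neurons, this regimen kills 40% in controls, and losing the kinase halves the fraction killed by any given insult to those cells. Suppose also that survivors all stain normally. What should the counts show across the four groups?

Halving the kill applies only if both genotypes receive the same insult, so it is worth asking whether the deletion could change MPP+ production. MPTP is activated by monoamine oxidase B, mainly in astrocytes, whereas DAT-Cre removes Gsk3b from dopaminergic neurons. The cells that make the metabolite therefore keep their kinase, and there is little reason to expect a different supply. Both groups also carry the same Cre, so any effect of the driver on dopamine transporter levels, and hence uptake, is shared.

Controls then lose 40% of 10,000 neurons, or 4,000, and knockouts lose 20%, or 2,000. Because survivors stain normally, the Nissl counts should fall by the same absolute numbers, although their totals will be higher and their percentage losses smaller if you include non-dopaminergic neurons.

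Allowing for ordinary scatter between animals, expect mean tyrosine hydroxylase-positive counts of about 10,000 in saline controls, 10,000 in saline knockouts, 6,000 in MPTP-treated controls and 8,000 in MPTP-treated knockouts.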